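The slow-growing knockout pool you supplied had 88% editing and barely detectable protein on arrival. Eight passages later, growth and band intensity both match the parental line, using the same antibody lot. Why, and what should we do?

Most likely, cells that retain functional protein have overtaken the pool. The 88% figure leaves room for unedited alleles and can include functional in-frame edits. Because the knockout grows slowly, a small healthy minority can dominate within eight passages, restoring both growth and the band.

To confirm, sequence the target site in the earliest available, current and parental cells, and compare alleles using ICE, TIDE or amplicon sequencing.

- More wildtype or in-frame alleles would support overgrowth.
- Entirely wildtype sequence could also mean a mix-up with parental cells, so check handling records. STR profiling will not distinguish them.
- Persistently high frameshift levels would suggest the less likely possibility of exon skipping or alternative translation initiation, which calls for guides targeting an essential domain.

Stop using the current culture for knockout experiments, and treat data from intervening passages cautiously. Thaw your earliest vial and isolate clones promptly, by sorting or plating about 0.5 cells per well in conditioned medium. Keep the small, late colonies, as these are likeliest to be knockouts. Validate two or three by sequencing and blotting, then bank them early.

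If you have no early stock, contact us about availability of another vial. If null clones will not grow, use freshly edited pools within two or three passages, or switch to inducible CRISPRi or a degron.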